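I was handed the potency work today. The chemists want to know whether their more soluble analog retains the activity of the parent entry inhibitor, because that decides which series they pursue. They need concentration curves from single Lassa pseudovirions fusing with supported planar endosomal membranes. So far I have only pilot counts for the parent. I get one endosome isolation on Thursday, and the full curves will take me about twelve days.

The natural first move would be to put one tube per session in the −80 °C freezer, as for a binding assay. But I need these vesicles to spread into a working bilayer. After thawing they can give membranes that look uneven and no longer support fusion, although docking seems fine. I would have no curves to fit, and no control could bring the material back.

So the endosomes go at 4 °C, and I will say so to the person preparing them before Thursday. Twelve days fits within their two usable weeks. Any overrun means another isolation.

I should still expect to lose something like a quarter of the fusion. If I tested the analog last against Thursday's baseline, aging would flatter it. I will instead calculate fused/docked at each concentration, divide by the same day's vehicle value, and subtract the result from one.

The evidence behind that quarter is slim, so I won't correct anything with it. I will follow my own batch by checking smoothness and vehicle fusion on Thursday and at every later session.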